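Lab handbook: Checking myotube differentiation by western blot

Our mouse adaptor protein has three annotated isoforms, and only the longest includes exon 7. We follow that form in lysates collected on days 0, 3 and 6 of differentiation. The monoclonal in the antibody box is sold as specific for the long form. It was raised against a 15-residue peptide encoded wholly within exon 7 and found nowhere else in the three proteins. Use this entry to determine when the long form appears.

Read the band as the long form, just as the supplier describes it.

1. Record the immunogen in your notebook. An isoform label can mislead when the immunogen includes sequence that other isoforms also carry, or when several database names describe one protein. Here the whole peptide belongs to a single isoform, so the label and the sequence agree. There is no need to express and test each isoform.
2. Load equal amounts of total protein from all three days on one gel, so that the samples share transfer and staining conditions.
3. Transfer and image a total-protein stain. Common housekeeping proteins can change during muscle differentiation, which makes them unreliable references.
4. Probe at the recommended dilution and image below saturation, because saturated bands conceal differences in abundance.
5. Measure the band at the expected size, subtract background, and divide by the total-protein signal in that lane to correct for loading.
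6. Repeat with independent cultures, since differentiation speed varies, and report the earliest sampled day on which the long form is consistently detectable.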